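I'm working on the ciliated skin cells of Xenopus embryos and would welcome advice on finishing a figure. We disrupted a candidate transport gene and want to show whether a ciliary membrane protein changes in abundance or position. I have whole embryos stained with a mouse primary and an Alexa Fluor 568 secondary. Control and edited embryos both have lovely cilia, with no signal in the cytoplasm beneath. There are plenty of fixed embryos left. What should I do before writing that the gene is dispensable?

The empty cytoplasm in your controls is what catches my eye. The protein must pass through there, so your secondary is probably missing a sparse pool, and you would never see that pool shrink. Bright cilia offer little reassurance, since inefficient transport can still stock them.

Use spare controls to make the cytoplasmic pool visible with tyramide. Begin with this sequence after the primary.

1. Wash through five half-hour changes of PBS plus 0.01% Tween-20.
2. Fix again for 20 minutes in 4% paraformaldehyde, then rinse and return to block.
3. Incubate in biotinylated anti-mouse (1:250) at 4°C overnight, and repeat step 1.
4. Combine Vectastain Elite ABC avidin and biotinylated peroxidase, both 1:100 in azide-free block. Wait 20 minutes, then put the mixture on the embryos for 25.
5. Wash four or more times, 5 minutes each.
6. Dilute fluorescent tyramide 1:50 in prewarmed amplification buffer and react for 20 minutes.
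7. Stop in cold 0.1 M Tris (pH 7.5) with 0.15 M NaCl and 0.1% Tween-20, and keep washing in it.
8. Mount in antifade and cover the full cell depth with confocal slices about 0.8 µm thick.

Vary antibody concentration and reaction time until control cytoplasm is plainly above background and development has not leveled off. Only then compare genotypes, developing them identically.

Background grows as well. Embryos without primary will reveal stray secondary and endogenous biotin or peroxidase, while embryos depleted of the ciliary protein itself should lose cytoplasmic staining. If you amplify a second target, first inactivate the peroxidase and block avidin and biotin.

Judge cilia separately in a parallel Alexa Fluor set. Describe cytoplasmic differences in relative terms, since tyramide deposition isn't proportional to protein. This recipe rests on qualitative experience with one fish protein, so check both methods on yours.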